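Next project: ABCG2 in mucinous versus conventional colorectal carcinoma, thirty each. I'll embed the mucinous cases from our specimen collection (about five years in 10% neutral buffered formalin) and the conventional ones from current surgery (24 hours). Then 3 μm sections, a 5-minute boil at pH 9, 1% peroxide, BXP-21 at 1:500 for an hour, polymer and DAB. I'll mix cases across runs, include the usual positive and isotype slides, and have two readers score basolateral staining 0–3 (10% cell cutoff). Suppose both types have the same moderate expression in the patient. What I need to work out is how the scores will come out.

The mucinous cases will very probably score lower despite equal expression in the patient. As a rough expectation, conventional tumours will centre on 2, while many mucinous tumours will score 0 or 1.

Is the fixation difference really enough to do that? An extra day or two would probably matter little after retrieval, but five years is about 1,800 times the routine exposure. Cross-linking will be extensive, and a five-minute boil is unlikely to recover the epitope equally. Weakened basolateral staining will also push some cases below the 10% cutoff.

Every mucinous case has the long fixation, so its effect cannot be separated from tumour type. Mixing runs and using two readers won't help, and a routinely fixed positive control will look fine. Weak staining of normal mucosa within the old specimens would be the clue.

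I'll use archived paraffin blocks of mucinous tumours that were fixed routinely, with conventional cases matched for fixation and block age. Longer retrieval might recover some signal from the wet specimens, but wouldn't make the comparison trustworthy.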